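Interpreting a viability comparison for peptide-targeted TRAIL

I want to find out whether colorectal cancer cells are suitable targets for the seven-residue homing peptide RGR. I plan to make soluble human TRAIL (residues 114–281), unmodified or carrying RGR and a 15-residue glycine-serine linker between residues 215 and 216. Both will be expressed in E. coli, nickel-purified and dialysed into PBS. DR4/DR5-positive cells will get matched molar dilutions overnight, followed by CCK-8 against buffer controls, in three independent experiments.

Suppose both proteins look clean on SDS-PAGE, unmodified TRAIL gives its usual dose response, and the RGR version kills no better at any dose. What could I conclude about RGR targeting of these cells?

The comparison isolates targeting only if both proteins retain the same intrinsic ability to activate DR4 and DR5. Residues 215 and 216 lie in a receptor-contacting loop of TRAIL, and Tyr216 contributes to an important hydrophobic contact. Inserting 22 residues immediately beside it is likely to distort or obstruct all three receptor sites on the trimer. A flexible linker cannot be relied on to prevent this, and the loss of potency could readily exceed any gain from homing.

The insertion could also reduce folding or assembly of the zinc-stabilised trimer. Clean SDS-PAGE bands show purity and chain size, so matched molarity need not mean matched active protein. Neither defect cancels against unmodified TRAIL or buffer.

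No conclusion about these cells' suitability for RGR targeting follows. The likeliest reading is that the insertion has impaired TRAIL. Move RGR and its linker to the N-terminus, ahead of residue 114, then confirm trimer formation and comparable DR4/DR5 binding. Compare killing with a scrambled-peptide fusion and test whether excess free RGR removes any advantage. Binding of labelled RGR to the cells, against a scrambled control, would address their suitability independently of TRAIL.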